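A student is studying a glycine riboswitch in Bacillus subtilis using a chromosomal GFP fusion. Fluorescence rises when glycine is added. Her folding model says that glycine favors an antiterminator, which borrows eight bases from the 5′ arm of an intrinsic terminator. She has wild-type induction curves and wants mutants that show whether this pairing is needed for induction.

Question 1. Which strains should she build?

She should build mutants that flip terminator pairs one additional pair at a time, and make each both with and without the aptamer. A flip exchanges two partners across the stem, so the terminator stays complementary while the antiterminator loses a match. She first marks the eight pairs whose 5′ bases serve both structures. She then makes one, two, three and more flips from the loop end of that segment, and a separate series from its other end. Every version, including wild type, gets a partner lacking the aptamer and the antiterminator's upstream strand.

Question 2. Why not flip all eight and look for a dark strain?

That strain could well be bright. As few as four flips at the loop end can impair a terminator even though its pairing, GC content and U-tract are unchanged. She might then reject a correct model. Predicted stability cannot exclude this damage, and disrupting the U-tract would not explain the brightness. The figure of four rests on thin evidence, so her partner strains must establish the limit for this hairpin.

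Question 3. How should she measure and interpret the strains?

She reads the full switches with and without glycine, alongside the partners. Readthrough is (F − B)/(C − B), where F is partner fluorescence, B is cellular background and C comes from a matched reporter with no terminator. She keeps mutants whose readthrough is near wild type, given replicate scatter and the induction range. Only two or three flips may be tolerated.

With a normal partner, a switch that stays dark supports lost antitermination, while one that stays bright suggests an unintended upstream fold. A bright switch with a leaky partner reflects terminator damage. She bases her conclusion on the smallest locked-off mutants and checks that both series agree. If none qualifies, she mutates the antiterminator's upstream strand where the aptamer allows.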